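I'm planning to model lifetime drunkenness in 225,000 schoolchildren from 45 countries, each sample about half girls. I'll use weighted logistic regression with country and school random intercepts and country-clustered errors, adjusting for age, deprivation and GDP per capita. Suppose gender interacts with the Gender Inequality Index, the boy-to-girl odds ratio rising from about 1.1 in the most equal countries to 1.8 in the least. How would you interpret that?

The first thing I notice is that countries differ enormously in how much children drink, and you leave much of that to a random intercept. Could it manufacture the interaction? It would have to affect boys and girls differently, because anything that multiplies both sexes' odds equally cancels from their ratio. Your gender contrast is made within countries, each about half girls, with roughly 5,000 children per country to pin down the baseline. So unmeasured overall drinking could confound the index's main effect, but it has little purchase on the interaction. Your clustered errors also allow for the gender gap varying among the 45 countries.

I'd therefore take the result as it stands: the male excess in lifetime drunkenness is wider where gender inequality is greater. Boys have about 10% higher odds than girls in the most equal countries and 80% higher odds in the least, a roughly 1.6-fold difference in odds ratios. Report it as a cross-national association, and plot predicted prevalences by gender to show whose drinking accounts for the gap.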